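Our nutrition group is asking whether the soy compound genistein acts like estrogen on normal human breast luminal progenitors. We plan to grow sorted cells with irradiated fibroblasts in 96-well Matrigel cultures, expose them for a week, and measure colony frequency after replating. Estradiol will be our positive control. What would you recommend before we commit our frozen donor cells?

Expose the progenitors alone, at 50,000 per well, where they should survive unsupported. Fibroblasts independently increase progenitor frequency and can obscure estradiol's approximate doubling, so genistein could look falsely inactive. Keep feeders for replating.

This is unproven for genistein, and estradiol results vary among labs, so first compare your positive control with and without feeders at matched epithelial density. Read PGR, GREB1, H19 and ESR1 together after 24 hours, optionally repeating on exposure day seven. Estradiol typically induces PGR, but flat PGR and TFF1 alone should not rule out a batch.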